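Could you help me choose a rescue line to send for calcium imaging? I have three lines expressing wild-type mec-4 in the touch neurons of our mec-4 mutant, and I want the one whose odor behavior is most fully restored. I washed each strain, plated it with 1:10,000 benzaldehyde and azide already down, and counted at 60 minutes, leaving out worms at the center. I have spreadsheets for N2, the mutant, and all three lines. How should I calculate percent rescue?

Repeat the assay before ranking the lines, because your mutant baseline may be too low. After washing, mec-4 worms stick together for around a quarter of an hour while the benzaldehyde evaporates and spreads. A transgene that relieves clumping could therefore change the score without changing olfaction. Leaving out the center still counts late starters, so the spreadsheets cannot settle this.

1. Plate all five strains without odorant or azide, wick them dry, and allow 15 minutes. If any remains clumped in a pilot, extend everyone's wait.
2. Spot 1 µL of benzaldehyde dilution opposite 1 µL of solvent.
3. After 5 more minutes, give each spot 1 µL of 1 M azide.
4. Keep everything at 20°C for 135 minutes.
5. Using only paralyzed worms in matching fields, compute I = (odor − control)/(odor + control). Record trapped fractions and include solvent-only plates.

Percent rescue is 100 × (I_line − I_mutant)/(I_N2 − I_mutant), provided mutant and N2 clearly differ. Rescue could mean a lower index, since the mutant may exceed N2.

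The timing bias has not been measured. Running both schedules together would show its size for your allele.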